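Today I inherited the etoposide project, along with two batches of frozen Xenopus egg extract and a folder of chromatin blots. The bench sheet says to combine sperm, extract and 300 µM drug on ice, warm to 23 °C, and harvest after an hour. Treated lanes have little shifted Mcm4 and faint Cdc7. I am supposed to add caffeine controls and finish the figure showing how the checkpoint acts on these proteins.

Before thawing anything, I need to change that sheet. The sperm are decondensing in etoposide, just when topoisomerase II floods onto them. Trapping it there stunts the nuclei and cuts Cdc7 binding without any help from the checkpoint. Poor assembly and import probably explain the missing Cdc7, though that is an inference.

Would caffeine alone sort this out? It could mislead me. Checkpoint-recruited PP1 strips phosphate from Mcm4, but surplus Cdc7 usually replaces it. The old blots probably show that phosphatase winning against a depleted kinase. Caffeine would restore the shift, and I would give the checkpoint all the credit.

So I will start without drug, look for formed nuclei, and dose at around 30 minutes, before replication gets going. I expect more Cdc7 and a roughly normal shift, which means I need separate evidence that the checkpoint fired.

Not every lab sees the same thing. In both batches I will therefore include 0- and 15-minute additions, pair every condition with 5 mM caffeine, measure nuclei, and score Cdc7 and Mcm4 rescue separately.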